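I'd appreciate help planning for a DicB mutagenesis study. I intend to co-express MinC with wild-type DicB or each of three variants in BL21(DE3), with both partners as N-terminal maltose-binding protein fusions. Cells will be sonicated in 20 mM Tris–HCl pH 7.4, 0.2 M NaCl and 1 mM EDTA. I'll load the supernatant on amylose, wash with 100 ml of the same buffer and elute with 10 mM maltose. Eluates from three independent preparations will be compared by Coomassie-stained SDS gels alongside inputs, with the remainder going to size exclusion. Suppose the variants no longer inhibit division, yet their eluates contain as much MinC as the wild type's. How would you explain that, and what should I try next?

Equal MinC in the eluates is what this design should give whether or not the variants bind it. Your MinC carries its own maltose-binding protein tag, so it will bind amylose directly and elute with maltose. The next step is to remove that tag from MinC and repeat the pull-down.

Ordinary background sticking might be reduced by a 100 ml wash, but this is the specific binding for which the resin is made. MinC recovery will mainly reflect its soluble expression and the column's capacity, and three preparations will simply reproduce that. The variants could therefore have lost MinC binding entirely, which would explain their failure to inhibit division.

Keep MBP on DicB and co-express untagged or His-tagged MinC. Include MinC with MBP alone as the negative control, and compare MinC recovered per unit of DicB, checking the inputs for similar soluble expression.

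Your planned size exclusion can help meanwhile. Run each fusion separately as a reference, then check fractions on gels for both proteins shifting together to an earlier elution volume. Those references matter because MinC dimerises by itself, and a weak complex may dissociate during the run.

If the variants lose MinC in the corrected assay, defective binding is the likely explanation, provided they are folded. If they retain it, test their stability in the division assay and their targeting to the septum through ZipA.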